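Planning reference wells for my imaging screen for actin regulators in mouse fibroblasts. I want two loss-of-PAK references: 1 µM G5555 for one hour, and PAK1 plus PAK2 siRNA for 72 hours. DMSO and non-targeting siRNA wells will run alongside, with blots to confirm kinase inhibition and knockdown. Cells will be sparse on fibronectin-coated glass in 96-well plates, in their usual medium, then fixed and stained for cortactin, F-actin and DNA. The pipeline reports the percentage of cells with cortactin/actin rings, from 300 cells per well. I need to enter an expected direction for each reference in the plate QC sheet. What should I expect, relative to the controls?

My first instinct is to enter a decrease twice, since PAK acts downstream of Rac and helps make circular dorsal ruffles. But those ruffles mostly appear in a brief burst after growth factor stimulation. My cells will have been sitting in their usual medium, so I expect few control cells to have rings. If that means a handful out of 300, a decrease would barely be measurable. Sparse plating on fibronectin favors protrusion, but applies to every well and shouldn't create a sustained burst.

What happens during the hour in G5555, then? Catalysis stops, while the protein remains able to bind Nck and the Rac exchange factor PIX. PAK autophosphorylation normally helps release those partners, so the kinase limits its own recruitment. With that release blocked, PAK and PIX could accumulate at adhesions and membranes, sustaining Rac activity and branched actin assembly. Kinase-independent scaffolding could therefore generate cortactin-rich rings from a quiet baseline, and an hour leaves little time for changes in gene expression to compensate. Evidence for this kind of gain of function is mixed across labs, however.

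The siRNA wells reach a different state. Depleting PAK1 and PAK2 removes the scaffold along with the activity, leaving little to accumulate, and the cells have three days to adjust. Residual protein or PAK3 could soften the phenotype further, but neither gives me a reason to predict extra rings. Both blots could look perfect while the two references disagree.

Could the drug simply fool the pipeline by making cells retract, so that a bright rim counts as a ring? That is possible, as is inhibition of another kinase at 1 µM, but both chiefly affect how I would interpret an increase. Neither supports entering a decrease.

I'll enter an increase for G5555 relative to DMSO, and little or no change for the knockdown relative to non-targeting siRNA. I'm reasonably sure about the knockdown and only moderately sure about the drug, so its direction won't be grounds for failing plates until I have inspected the rings on the first one.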